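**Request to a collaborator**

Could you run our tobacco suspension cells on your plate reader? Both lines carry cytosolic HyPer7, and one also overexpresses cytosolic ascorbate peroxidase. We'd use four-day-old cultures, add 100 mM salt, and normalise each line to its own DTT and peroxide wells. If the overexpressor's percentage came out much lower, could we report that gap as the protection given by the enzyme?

**Reply**

Happily, but your modification acts on the very process that sets your standards. Whenever that is so, part of an apparent effect may belong to the standard. Prolonged treatment with some AKT kinase inhibitors, for example, lowers total AKT for unknown reasons and so exaggerates its phosphorylated fraction.

Here, high DTT wells would depress the overexpressor's percentage, and you would overstate its protection.

In peroxidase-overexpressing leaves DTT can oxidise HyPer7, probably via peroxide made under reductive stress. Suspension cells may or may not do this, so I'll compare 10 mM DTT with mock wells for each line at three minutes. If the ratio doesn't fall, we'll drop DTT. Your unsalted overexpressor, without DTT, could supply the floor if it reproducibly reads below the control line. The ceiling should come from control cells, since the enzyme blunts the peroxide response. Without a validated floor, we'll report ratios relative to mock-treated control cells and label them accordingly.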